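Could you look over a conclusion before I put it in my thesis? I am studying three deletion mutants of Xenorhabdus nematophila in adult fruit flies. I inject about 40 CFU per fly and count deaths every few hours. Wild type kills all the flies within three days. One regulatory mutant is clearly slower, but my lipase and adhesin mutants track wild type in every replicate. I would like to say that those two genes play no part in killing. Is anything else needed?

Overlapping curves like yours can arise in two ways. The gene may contribute nothing, or the inoculum may be enough for even a weakened strain to overrun the fly. With a very lethal bacterium, a few dozen cells can do that. Replication reproduces this saturation, and your regulatory mutant shows only that a large defect is visible. Since no fly survives your wild type, you cannot yet separate the two explanations.

1. Find where killing becomes incomplete, because everything else depends on this. Inject wild type in roughly threefold dilutions, such as 40, 13 and 4 CFU, and look for about 90–95% mortality.
2. Run all four strains at that dose and at one threefold higher, with more than 50 flies per group in each experiment.
3. Check that empty injections cannot explain the survivors. For a mean of m cells, the fraction receiving none is exp(−m), and the coefficient of variation is 1/√m. At 10 CFU, the 32% scatter is acceptable and almost every fly is infected. At 3 CFU, 5% get nothing.
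4. Plate every inoculum. Near the threshold, a slightly underdosed strain can look attenuated.
5. Score for about four days, or longer if flies are still dying.
6. At each dose, compare each mutant with wild type from the same session by log-rank test. Report time to death and final survival.
7. Repeat from independent cultures, and complement any deletion that shows an effect if you can.

A defect at both doses suggests a larger contribution, and one confined to the lower dose suggests a smaller one. These targets have a narrow evidence base, so let your own titration set the doses. For now, write "no difference was detected at 40 CFU," and keep your claims to injection, since infection by feeding may need different genes.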